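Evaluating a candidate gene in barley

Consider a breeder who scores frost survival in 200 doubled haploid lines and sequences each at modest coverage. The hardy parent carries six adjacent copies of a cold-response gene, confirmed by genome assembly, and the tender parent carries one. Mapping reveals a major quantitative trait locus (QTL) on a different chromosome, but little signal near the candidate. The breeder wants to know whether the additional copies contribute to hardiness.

Flanking markers record ancestry. Tandem arrays can change size within one cross, so a scan may miss a real dosage effect. How often this happens is poorly known, and each population needs checking. Estimate copies in every scored line by dividing deduplicated repeat depth by single-copy flanking depth, and plot the estimates by haplotype. Then regress survival on copies separately within each major-QTL genotype, since only one background may respond. Dismiss the candidate only if the confidence intervals for both slopes exclude a meaningful effect.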